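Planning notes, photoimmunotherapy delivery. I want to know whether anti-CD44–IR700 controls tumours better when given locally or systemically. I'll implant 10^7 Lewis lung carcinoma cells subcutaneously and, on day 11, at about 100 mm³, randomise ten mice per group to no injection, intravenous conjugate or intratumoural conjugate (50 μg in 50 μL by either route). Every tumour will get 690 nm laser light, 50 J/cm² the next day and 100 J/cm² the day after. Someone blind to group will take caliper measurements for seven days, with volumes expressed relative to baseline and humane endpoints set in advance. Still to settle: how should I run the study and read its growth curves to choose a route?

Only one arm receives a needle in the tumour, and 50 μL is half the tumour's volume, so mechanical injury could be credited to local delivery. To change the choice, however, a single injection would have to suppress growth for much of the week. Lewis lung tumours double in roughly two to four days and regrow from a well-perfused rim, while excess fluid leaks out or is absorbed within hours. Even destroying a tenth of the cells would cost only about half a day's growth. Injury is therefore unlikely to explain a substantial, sustained advantage. An intratumoural saline arm would mainly help to interpret a marginal one.

Swelling could also distort caliper readings, because both injected fluid and photoimmunotherapy can temporarily enlarge a tumour. This should mostly affect the first few days, so it is handled by taking the baseline before injection and giving most weight to later measurements.

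The study can run as planned. Inject slowly, note any leakage, and keep irradiance and spot size identical across groups. Compare log relative volume over the week, with day seven as the main contrast, first for each route against the light-only group and then directly between routes. Keep animals reaching humane endpoints in the analysis up to their removal. Choose the route with the sustained lower curve. Intratumoural delivery is the likelier winner, since it places more conjugate in the tumour and partly bypasses CD44 on normal tissues. Such a result can be read as better short-term control at this dose and schedule.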